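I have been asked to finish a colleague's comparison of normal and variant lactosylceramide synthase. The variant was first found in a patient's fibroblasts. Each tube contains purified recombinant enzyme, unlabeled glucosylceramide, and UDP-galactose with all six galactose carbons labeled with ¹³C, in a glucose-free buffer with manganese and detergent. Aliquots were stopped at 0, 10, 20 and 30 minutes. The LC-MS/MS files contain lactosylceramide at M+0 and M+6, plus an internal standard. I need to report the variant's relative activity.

I first want to be sure that the buffer and the recorded channels are adequate. If I were feeding labeled galactose to living fibroblasts, I would question both. Those cells reportedly label their glycolipids much better with 25 mM glucose, perhaps because it sustains synthesis. They also epimerize UDP-galactose to UDP-glucose, which puts most labeled lactosylceramide at M+12.

These tubes, however, hold purified enzyme with both substrates supplied. There is no metabolism for glucose to support. The product's glucose comes ready-made in the unlabeled acceptor, and the enzyme attaches one labeled galactose. The buffer is therefore fine, and M+6 is the right product to measure.

I will use the existing files. I will divide each M+6 area by the internal standard area, subtract the zero-time value, and fit a slope over the linear part of the time course. After dividing each slope by the amount of enzyme, I will report the variant's rate as a percentage of the normal rate under these assay conditions.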